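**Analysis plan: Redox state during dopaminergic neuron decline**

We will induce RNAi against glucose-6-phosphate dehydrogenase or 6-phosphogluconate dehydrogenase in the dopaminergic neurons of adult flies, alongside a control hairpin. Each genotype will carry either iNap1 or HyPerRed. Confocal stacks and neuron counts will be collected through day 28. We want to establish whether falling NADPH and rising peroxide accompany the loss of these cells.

A direct comparison at day 28 could give the wrong sign. Prolonged redox disruption may extinguish sensors more than ageing alone does, making stressed neurons appear low in peroxide. Matched ages and settings cannot correct this. The evidence is limited and the onset and cause are uncertain, so we will establish sensor function in every genotype at every age.

**Pilot.** We will image on days 5, 10, 20 and 28, including sensorless brains for background and a redox-insensitive reference fluorophore where channels allow. Stress should lower iNap1 excited at 405 nm and raise HyPerRed, so joint dimming will flag possible failure.

**Eligibility.** Permeabilized iNap1 brains will receive 100 µM cumene hydroperoxide followed by 40 µM NADPH. HyPerRed brains will receive 600 µM peroxide followed by 10 mM pyruvate. These larval conditions may need adjustment. An age will enter the comparison only if all groups remain visible and responsive, and late ages that pass will be retained. Dark brains will be counted by genotype as unmeasurable. They will receive neither a ratio nor a stress score.

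**Saturation.** Because iNap1 binds NADPH tightly (Kd about 2 µM), brightness can conceal depletion. We will calculate (Rbaseline − Rmin)/(Rmax − Rmin), where R is the sensor-to-reference ratio, Rmin follows oxidant and Rmax follows NADPH. Values near one will suggest saturation. We will check pH separately.

**Late damage.** Flies reserved at the outset will be fixed on days 20 and 28. We will divide 4-hydroxynonenal staining by N-cadherin staining in a predefined region containing the targeted neurons' processes, and compare each knockdown separately with controls. This outcome remains available if the sensors fail, although it measures lipid damage rather than NADPH or peroxide.

**Rescue.** We will compare neuron counts on vehicle food and on food containing 0.36 mM ascorbate and 0.46 mM α-tocopherol. Protection would support an oxidative contribution to degeneration.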